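A protein fragment made in bacteria can sit with a kinase and pick up no phosphate, while a shorter stretch of the same fragment labels strongly. The longer one possibly misfolds and hides its sites. What I take from this reading is that a failure can come from what I leave in, so cutting more may restore activity.

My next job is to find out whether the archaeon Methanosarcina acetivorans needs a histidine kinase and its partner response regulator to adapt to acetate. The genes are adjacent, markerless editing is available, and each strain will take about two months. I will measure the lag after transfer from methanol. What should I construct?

This module can be removed by halves, and a surviving half might obstruct something the cell could otherwise do. Each single knockout would be my longer fragment, with a stranded protein as the obstruction, perhaps through stray phosphate transfer. Two long lags would then convince me that adaptation needs a module it can do without. In archaea this is only a suspicion.

In bacteria, though, both singles can share a defect that the double lacks. Adding back the missing gene wouldn't warn me, as it also reunites the pair. So I'll start the double deletion with the singles, leaving no functional domains, and transfer them all alongside the wild type. I'll write "required" only if the double lags and restoring both genes corrects it. If only the singles lag, I'll return each gene alone to the double, which should bring the delay back if the stranded protein is responsible.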